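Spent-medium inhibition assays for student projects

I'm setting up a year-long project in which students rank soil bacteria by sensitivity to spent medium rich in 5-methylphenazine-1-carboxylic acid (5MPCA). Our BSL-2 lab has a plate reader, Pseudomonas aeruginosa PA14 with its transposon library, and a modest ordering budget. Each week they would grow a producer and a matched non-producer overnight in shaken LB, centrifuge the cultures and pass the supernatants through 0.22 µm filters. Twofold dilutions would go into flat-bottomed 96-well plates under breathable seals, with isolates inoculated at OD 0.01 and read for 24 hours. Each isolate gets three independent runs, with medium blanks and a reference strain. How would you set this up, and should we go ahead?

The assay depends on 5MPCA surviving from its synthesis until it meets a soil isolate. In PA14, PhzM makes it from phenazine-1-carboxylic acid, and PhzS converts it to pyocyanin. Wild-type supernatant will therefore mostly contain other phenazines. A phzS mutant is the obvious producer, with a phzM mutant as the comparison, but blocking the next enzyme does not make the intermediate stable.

Nor does it guarantee accumulation. How would we know that this strain supplies any? Inhibition and red colour can both come from other compounds, so a convincing ranking could have nothing to do with 5MPCA.

Here deduction ends and a small amount of experimental evidence takes over. Pseudomonas phzS mutants can leave little 5MPCA in overnight supernatant, while E. coli expressing phzA-G, phzM and late-frameshifted phzS yields useful amounts, mixed with its derivatives. The host difference is unexplained, and not every laboratory finds the same.

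Use that E. coli producer, grown at 30 °C under selection, against an empty-vector control with equal antibiotic carryover, provided the isolates tolerate it. Have LC-MS confirm m/z 239.08 in only the producer's filtrate, and then start the student assays with your existing plate design.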